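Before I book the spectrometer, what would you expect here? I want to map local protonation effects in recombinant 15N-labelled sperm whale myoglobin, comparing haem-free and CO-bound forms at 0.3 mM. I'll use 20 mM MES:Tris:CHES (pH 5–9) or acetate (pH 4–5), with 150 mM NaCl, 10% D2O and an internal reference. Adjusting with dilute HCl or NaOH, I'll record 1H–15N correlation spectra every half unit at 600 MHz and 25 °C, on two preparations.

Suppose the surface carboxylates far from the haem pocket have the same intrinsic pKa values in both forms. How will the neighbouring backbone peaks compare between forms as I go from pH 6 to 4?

An amide peak reports both nearby charge and backbone conformation, so equal pKa values give matching curves only while both proteins keep their fold. Will they? Bound haem stabilises myoglobin considerably, and the CO form should stay largely native to near pH 4. Apomyoglobin is much less stable. As buried histidines take up protons, it converts to a molten globule, roughly between pH 5 and 4, just where your carboxylates titrate. That loosens packing throughout the protein, so distance from the haem pocket won't protect your reporters.

I'd therefore expect similar, small movements in both forms from pH 6 to around 5.5. Below about 5, the CO-form peaks should mostly keep moving smoothly, while many native apo peaks fade or broaden, with others appearing in a narrow proton range. Fitting those changes would give apparent pKa differences even with identical intrinsic values.

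Run a circular dichroism titration in your buffers before booking, and compare local effects only where both forms are native. The two will diverge towards pH 4, mainly because the apoprotein partly unfolds.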